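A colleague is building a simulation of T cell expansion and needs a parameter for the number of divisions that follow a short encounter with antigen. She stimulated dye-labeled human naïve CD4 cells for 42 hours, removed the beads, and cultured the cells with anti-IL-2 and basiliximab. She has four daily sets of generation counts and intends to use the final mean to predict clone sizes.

The simulation would inherit her least reliable number, because blockade alone leaves few cells alive by the plateau. She should repeat the culture with 31.6 U/mL IL-2 alongside 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab. Although this exceeds the antibodies' neutralizing capacity, it sustains survival without prolonging division.

To obtain the parameter, divide generation i's live count by 2^i, average the generation numbers with those weights, and take the maximum across days. These doses come from one laboratory, so she should confirm agreement with antibodies-only wells while those remain countable.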